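A chemist grafting polymer onto dissolved cellulose would naturally assume that whatever survives precipitation and washing is attached. With a crosslinker present, however, separate polymer particles form and become trapped in the precipitate. They inflate the infrared estimate of grafting unless they are removed while the cellulose is still dissolved.

Someone following Prussian Blue nanoparticles might similarly count all lost absorbance as decomposition. Yet transfer from water to neutral buffer lowers the peak within seconds through a reversible pH effect, so a reference in water makes intact particles look damaged.

Each measurement adds two contributions together and is named after only one.

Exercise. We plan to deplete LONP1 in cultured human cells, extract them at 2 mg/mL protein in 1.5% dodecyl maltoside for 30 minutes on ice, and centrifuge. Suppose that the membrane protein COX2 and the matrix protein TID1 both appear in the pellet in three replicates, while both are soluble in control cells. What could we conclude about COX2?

Solution. We could conclude only that it has become harder to extract under these conditions. A pellet, like the infrared band or the fall in absorbance, is a sum. Resistant aggregates correspond to true grafting or decomposition, and easily dispersed material to the trapped particles or the pH effect. Calling it all aggregate could wrongly place COX2 alongside TID1. Control cells cannot expose the error, because depletion may increase either contribution.

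In LONP1-depleted cells, sonication before the spin can release most pelleting COX2, whereas aggregated TID1 stays insoluble. As with the cellulose, separate the contributions before collecting the solid. Save some input, divide each lysate, and sonicate one half in its detergent, starting with eight 5-second pulses on ice. Spin both at 20,000 × g for 15 minutes at 4°C and compare the pelleted shares. Claim aggregation if the excess over controls persists. If it disappears while TID1 remains, describe the COX2 as sonication-sensitive, which could mean either loose aggregates or incompletely extracted membrane.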